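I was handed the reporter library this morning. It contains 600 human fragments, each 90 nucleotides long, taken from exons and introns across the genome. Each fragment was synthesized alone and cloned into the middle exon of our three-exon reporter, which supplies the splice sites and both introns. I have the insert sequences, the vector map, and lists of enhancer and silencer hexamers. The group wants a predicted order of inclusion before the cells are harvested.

My first question is whether motif density inside each exon makes a fair comparison. It would be doubtful if I were asking which fragments are spliced in their home genes. Regional composition varies, so a stretch can look exon-like simply because its whole neighborhood does. There I would measure how far each candidate differs from its adjacent introns.

But these fragments left their neighborhoods behind. In the RNA we will measure, every one has the reporter's introns on either side. Correcting for a common background cannot improve the ranking for either motif list, and using the genomic flanks would bring in sequence that is absent from the construct. Plain exonic density is the right measure, so I will proceed as follows.

1. I will rebuild each middle exon on the sense strand from the vector map, including the cloning junctions, since these can create matches.
2. I will drop the three bases at each exon end, which overlap the splice signals.
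3. I will scan with the enhancer hexamers, mark each covered position once, and divide by the length scanned. Then I will repeat this for silencers.
4. I will sort by descending enhancer coverage and, separately, by ascending silencer coverage. Constructs near the top of both are my best bets for inclusion, and those near the bottom of both are likely to be skipped. Where the two disagree, I will mark the prediction as uncertain.
5. I will flag inserts containing strong splice sites of their own, because they could produce a different exon from the one I scored.

The intended splice sites are shared too, so their strength needs no column. Once the measurements arrive, I will plot inclusion against each coverage value to see how well these lists predict behavior in our cells.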